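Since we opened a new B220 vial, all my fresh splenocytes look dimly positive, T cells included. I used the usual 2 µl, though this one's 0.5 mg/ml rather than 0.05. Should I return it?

No, keep it. The new vial is ten times as concentrated, so your 2 µl delivered 1 µg instead of 0.1 µg, and that excess very likely explains the dim staining on everything.

Dilute a little 1:10 in staining buffer, for example 2 µl plus 18 µl, and use 2 µl of that per test. Make the dilution fresh and leave the stock undiluted.

- To confirm, stain equal cell numbers with 1, 0.2, 0.1, 0.05 and 0.025 µg in your usual volume, with Fc block, a viability dye and CD3. Choose the dose that best separates B cells from T cells. Most T cells should return to baseline, although a few activated ones can express B220.
- If background persists, check that the clone and fluorochrome match the old vial, and rerun compensation with the new one, especially if it is a tandem dye.

I'd contact the supplier only if separation stays poor across the titration. Record the working dose in micrograms so the next vial doesn't catch anyone out.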